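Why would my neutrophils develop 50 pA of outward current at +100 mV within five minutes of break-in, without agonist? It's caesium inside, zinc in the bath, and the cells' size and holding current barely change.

My best bet is volume-regulated chloride current (VRAC). In neutrophils, dialysis activates it over a few minutes without swelling, even in a slightly hypertonic bath. It survives caesium and zinc, and rectifies strongly enough that 50 pA can appear at +100 mV with little change in holding current.

Next comes TRPM7, especially if your pipette contains little or no magnesium. It runs up as magnesium and MgATP wash out, carries caesium outward, survives zinc and passes little inward current. Residual proton current is third, since strong depolarisation can partly overcome zinc inhibition, and phosphate or albumin in the bath lowers free zinc.

Start with the recordings you have, and subtract the first sweep from the five-minute sweep. Chloride current reverses towards the chloride equilibrium potential, activates instantly and often decays during large positive steps. On a ramp, TRPM7 reverses near 0 mV, is nearly flat at negative voltages and climbs steeply beyond +50 mV. Proton current activates slowly during a step and leaves tails.

Then replace most bath chloride with gluconate, using an agar bridge and compensating for divalent binding. A fall in outward current with a positive shift in reversal indicates chloride. If nothing changes, interleave about five cells on your usual internal with five on roughly 3 mM free magnesium, allowing for binding by ATP and chelators. If that prevents the rise, and 10 to 30 µM NS8593 inhibits the developed current, TRPM7 is very likely. Magnesium can also reduce chloride current, so use both tests.

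Even gluconate carries some current through VRAC, so to isolate a small cation current, also include 100 µM NPPB or 10 to 20 µM DCPIB in the bath, checking that it spares your signal. Keep pipette ionic strength near 150 mM, since lowering it enlarges VRAC. Alternatively, amphotericin perforated patch keeps VRAC quiet, though you can't dialyse in chelators and the oxidase may activate spontaneously.

To suppress TRPM7, keep the high magnesium and include 4 mM MgATP. For protons, buffer the pipette strongly at pH 7.4 and use a simple HEPES bath. If those changes would disturb your experiment, wait for a plateau before adding agonist and compare with time-matched vehicle controls.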